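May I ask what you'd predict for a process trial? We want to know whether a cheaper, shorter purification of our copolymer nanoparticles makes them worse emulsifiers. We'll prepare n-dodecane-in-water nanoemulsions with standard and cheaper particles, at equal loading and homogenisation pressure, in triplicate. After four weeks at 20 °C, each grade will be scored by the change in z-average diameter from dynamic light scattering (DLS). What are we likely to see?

Your score collapses each sample's range of sizes into a lone value before any comparison is made. Whatever that value fails to register will be missing from both arms of the trial, so unequal materials can look equivalent.

With dodecane, I'd expect some ripening even with the standard particles, as oil migrates through the water into the larger droplets. Nevertheless, its z-average may hardly shift. In these emulsions it can stay close to its starting value for a month while polydispersity about doubles, and no one has established why. I can't predict whether your cheaper grade is worse, but it could be worse and still score near zero. You would then adopt it on a false tie.

Two unchanged z-averages would not mean that either emulsion had resisted coarsening, so score the grades on their complete size distributions. Analytical centrifugation suits this because droplets of different sizes move apart before they are measured. Test all six emulsions when fresh and every week, beginning with 1% v/v droplets in 2 mm cells and raising the speed stepwise from 500 to 4000 rpm. Plot the volume-weighted cumulative curves together, and check any coarse tail by optical microscopy. Accept the cheaper particles only if, allowing for replicate scatter, they give no more broadening, growth or second population than the standard ones.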